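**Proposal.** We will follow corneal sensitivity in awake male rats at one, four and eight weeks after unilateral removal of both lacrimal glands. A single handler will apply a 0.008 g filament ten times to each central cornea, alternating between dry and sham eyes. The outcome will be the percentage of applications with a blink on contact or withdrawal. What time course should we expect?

**Review.** Your outcome treats two kinds of response as interchangeable. Such a composite reflects both the size of each component and the mixture, so it can hide a real change or suggest a false one. This happens with melon sprouts: early and late ones differ chemically, and salt can shift a pooled measurement simply by making more of them late.

Your mixture of pressure blinks and release blinks may likewise change with time. I would expect the combined score to exceed sham throughout, suggesting immediate and lasting hypersensitivity. Yet at one week these eyes can blink less than sham during pressure, with frequent release blinks supplying the excess. By four and eight weeks, pressure responses are raised too. The evidence for this course is limited, but your outcome could erase the whole early decline.

Please film each application with a consistent hold, and mark when the tip touches and leaves. Make closures beginning between those frames the primary score. Record new closures immediately after removal separately, and compare with equally long unstimulated windows, because dry eyes blink more spontaneously. Plot pressure, release-only and combined percentages at every time point.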